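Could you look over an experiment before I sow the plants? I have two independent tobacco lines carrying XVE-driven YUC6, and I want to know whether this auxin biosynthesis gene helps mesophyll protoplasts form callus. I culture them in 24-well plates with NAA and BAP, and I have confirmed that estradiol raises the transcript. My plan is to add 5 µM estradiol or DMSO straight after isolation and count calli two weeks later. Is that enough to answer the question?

Add the untransformed parent and make it your reference throughout. XVE lines can express their gene without estradiol, and a trace of an auxin enzyme may already promote callus, while strong induction can overshoot. Your two treatments could therefore make a helpful gene look useless or harmful.

1. Watch a pilot culture daily and note when divisions begin. Use two treatment times, plating and just before those divisions, because the later one can work better.
2. Isolate parent and transgenic protoplasts side by side. Plate them at the same density with your normal NAA and BAP.
3. Keep one untreated well per genotype. At each time, give separate wells of each genotype 0, 0.1, 1 or 5 µM estradiol, all in 0.1% DMSO. That fills 18 wells. If cells are scarce, omit 5 µM first.
4. On day 14, divide the calli in each well by the protoplasts plated.
5. Do three independent isolations. Average any subsamples within a well, and enter isolation as a block.
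6. Test transgenic against parent under each identical treatment, including untreated and DMSO, with a correction such as Holm's. This is the analysis that answers your question. A genotype-by-dose interaction alone would miss an advantage shared across doses.
7. Use comparisons within the line to choose the best dose and day.
8. Run RT-qPCR on parent, uninduced and induced cultures, and plot callus efficiency against YUC6 expression. If the uninduced line beats the parent and all induced cultures do worse than it, background expression may already be optimal.
9. Repeat with your second line, since insertion site or cell quality could also explain a difference. Check whether a little IAA mimics the gain and whether the YUC inhibitor yucasin reduces callus formation.

The dose and timing advice rests on limited Arabidopsis evidence, so let your own plates decide what suits tobacco.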